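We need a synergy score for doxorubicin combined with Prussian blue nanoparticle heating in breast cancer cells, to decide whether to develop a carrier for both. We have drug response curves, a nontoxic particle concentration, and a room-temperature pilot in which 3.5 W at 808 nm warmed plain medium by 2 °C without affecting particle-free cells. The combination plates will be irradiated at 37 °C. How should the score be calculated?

Reset the laser power at 37 °C before collecting any combination data, and expect 3.5 W to be too high. The reason follows from how the score is built.

With survival expressed as a fraction of untreated controls, independent treatments give S(both) = S(drug) × S(heat). The Bliss excess is therefore S(drug) × S(heat) − S(both).

However, S(heat) = L × N, where L is survival under light alone and N is the additional factor due to particles. The score reflects particle heating only when L is near one. As L approaches zero, predicted and observed survival both vanish, concealing any synergy.

Adding 2 °C to 37 °C does not establish L, because bulk readings can miss what illuminated cells experience. Warm cultures may tolerate three to five times less power, although that range has narrow support.

Measure L in the final warmed setup at 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W. Select a power below the first decline, with 24-hour L at least 0.9 in three experiments and cell counts that agree. Then calculate the score there, including a drug-plus-light control without particles.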